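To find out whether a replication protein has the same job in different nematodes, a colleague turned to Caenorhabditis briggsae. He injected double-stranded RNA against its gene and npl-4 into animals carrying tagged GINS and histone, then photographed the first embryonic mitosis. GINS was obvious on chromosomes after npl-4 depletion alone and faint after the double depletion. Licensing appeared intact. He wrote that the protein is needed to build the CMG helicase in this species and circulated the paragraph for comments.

The images establish a loss of mitotic GINS, but the conclusion goes beyond them. In C. elegans, removing the activator SLD-2 gives the same appearance even though GINS reaches chromatin during S phase. Intact licensing leaves both assembly and activation in question.

I recommend looking immediately after meiosis II. In C. elegans, replication begins on condensed chromosomes and unwinding drives their decondensation, so an initiation defect holds them in a state where bound GINS is easy to see. I would not assume that this transfers to C. briggsae. First check that a brief EdU pulse labels the still-condensed chromosomes and that cdc-45 RNAi delays their opening. If replication starts only after decondensation, this readout is unsuitable.

If those checks hold, proceed as follows.

1. Inject the candidate RNA without npl-4 RNA, and verify depletion.
2. Prepare untreated embryos, cdc-45-depleted embryos as the assembly control, and an mcm-10 deletion as the slow-activation control, confirming its behaviour in this species.
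3. Record the female pronucleus beside the polar body from the end of meiosis II until decondensation. Recordings begun during migration are too late.
4. Measure the delay and the ratio of chromosomal to nucleoplasmic GINS, with thresholds drawn from these C. briggsae controls.
5. Where condensation is prolonged, interpret absent chromosomal GINS as failed assembly, provided nuclear GINS and licensing are normal. Interpret persistent GINS as probable failed activation, and check for CDC-45.

A strong activation block should also leave TIM-1 unrecruited and RPA foci scarce compared with rnr-1 RNAi. Reduced EdU labelling supports an initiation problem without identifying the step. A normal movie could reflect residual protein or redundancy.

The paragraph can stand if GINS fails to arrive at this early stage, although an additional activation role would remain untested. If GINS arrives and lingers, the proposed function needs rewriting.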